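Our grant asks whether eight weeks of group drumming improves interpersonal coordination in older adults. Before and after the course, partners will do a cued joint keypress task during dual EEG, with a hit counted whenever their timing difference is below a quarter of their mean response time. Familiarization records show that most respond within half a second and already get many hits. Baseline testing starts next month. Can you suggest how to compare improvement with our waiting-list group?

Revise the outcome before baseline. Your threshold equals (RT1 + RT2)/8, which two people can meet just by responding as soon as possible. If drumming merely steadies their reactions, you could mistake that for better coordination.

First, give each press an adjusted value. For an RT shorter than 1.6 s, this is (exp(RT) − 1)/2.5, with time in seconds from the cue. For any other press, it is the RT itself. Count a hit when the original timing difference is less than one eighth of the summed adjusted values. Leave room for deliberate play with 5 s to prepare and up to 6 s to press.

Second, advise everyone that fast presses make hits harder to get, without sharing the formula or its transition point.

Third, try it on separate volunteers, since the benefit is inconsistent across labs. Those told to race should do worse than those told to coordinate.

Finally, fix the rule for both visits and compare groups on final hit rate, adjusting for baseline and treating pairs as units. Examine response times and raw gaps too, because learning to wait can add hits without improving synchrony.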